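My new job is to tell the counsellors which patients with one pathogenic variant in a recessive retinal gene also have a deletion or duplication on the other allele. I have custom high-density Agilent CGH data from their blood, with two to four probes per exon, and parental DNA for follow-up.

A missing exon may barely score 6 in ADM-2, while long, shallow artifacts pass 8, so tightening could hide half my second alleles. I will call at 6, Fuzzy Zero off, accepting two probes and absolute mean log2 ratios above 0.3. Assuming no mosaicism, I will then require a third of the probes (two in three-probe calls) to reach +0.5 or −0.8. Two of us will inspect every profile, including uncalled exons, before qPCR in patients and parents. These cutoffs are lightly validated, so I will test them on small known variants.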